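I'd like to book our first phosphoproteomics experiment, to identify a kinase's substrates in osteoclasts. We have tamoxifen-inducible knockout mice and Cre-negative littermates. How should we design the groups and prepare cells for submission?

I'd compare Cre-positive and Cre-negative floxed littermates that have never received tamoxifen, deleting in culture and treating both with 4-hydroxytamoxifen. Use five mice per genotype, matched for age and sex, with each mouse as one replicate. If a known stimulus activates the kinase, split each culture into unstimulated and stimulated dishes, typically for 5 to 15 minutes. Treated Cre-only cells are a useful control for Cre toxicity.

Pilot the timing first, because a differentiation defect would swamp direct substrates. Expand marrow in 25 to 30 ng/mL M-CSF for three days, then add 50 to 100 ng/mL RANKL for four to five days, keeping the M-CSF. Try 0.5 to 1 µM 4-hydroxytamoxifen for 48 hours, with vehicle controls for both genotypes, and choose the latest start that removes the protein while leaving TRAP staining and fusion comparable.

If deletion is poor, try longer exposure before RANKL, starting at 300 nM for 72 hours. Dosing the mice is a last resort, especially with a body-wide Cre. Precursors may carry effects of the mutant animal into culture, so differences could reflect their history as well as kinase loss. If you must dose them, confirm hits by removing the kinase in culture.

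Aim for 0.5 to 1 mg protein per sample, using the pilot to work out dish numbers. Rinse quickly with ice-cold TBS and lyse on the dish, since detaching cells alters phosphorylation. A usual buffer is fresh 8 M urea in 50 mM Tris, pH 8, with protease and phosphatase inhibitors, but confirm buffer and input with the facility before harvesting. Sonicate without heating, clarify, measure protein, snap-freeze and submit on dry ice. Harvest both genotypes together in mixed order, and keep aliquots for blots.

Book phosphopeptide enrichment plus a total proteome from the same lysates, to separate phosphorylation changes from abundance changes. Label-free DIA is a good default, while fractionated TMT offers depth when the samples fit one set. A tyrosine kinase needs phosphotyrosine enrichment and usually several milligrams of protein, so name the kinase when booking.

Sites that fall in the knockout and match the kinase's motif are your best candidates. Confirm them by in vitro kinase assay and wild-type versus kinase-dead rescue. If a selective inhibitor exists, adding a 30-minute treatment in both genotypes will help narrow the list.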